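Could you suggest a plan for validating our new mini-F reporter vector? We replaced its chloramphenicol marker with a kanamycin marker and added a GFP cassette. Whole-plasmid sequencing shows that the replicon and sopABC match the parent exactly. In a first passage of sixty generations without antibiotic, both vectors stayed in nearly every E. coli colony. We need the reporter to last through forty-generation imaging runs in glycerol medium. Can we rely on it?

Very probably, and a standard retention assay on the vector itself will settle it. Near-normal retention needs a second look when you are judging weakened partition proteins, because making them beside their centromere can mask the weakness. That is when I would supply them from another plasmid. Your sop locus is wild type, so there is no weakened allele to unmask.

Start three independent cultures each of the reporter and parent under selection. Wash them, then passage them without antibiotic in your imaging strain and medium, with GFP expressed as it will be in use. Plate nonselectively at zero, twenty, forty and sixty generations, and score a few hundred colonies per sample for resistance and fluorescence.

Calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), with F the resistant fraction and n the generations elapsed. Quote an upper limit if you see no losses. If retention at forty generations meets your needs and the colonies remain green, start imaging.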